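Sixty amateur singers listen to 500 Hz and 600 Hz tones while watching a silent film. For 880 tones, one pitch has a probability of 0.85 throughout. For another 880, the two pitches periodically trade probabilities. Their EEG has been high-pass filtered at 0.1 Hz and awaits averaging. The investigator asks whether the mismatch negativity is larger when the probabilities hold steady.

Admit tones after two identical predecessors in both phases, taking pitch changes as deviants and each run's third tone as a standard. The reason follows from how the sequence supplies trials.

A deviant needs k copies of one pitch followed by the other. For independent tones with probabilities p and q, N tones supply about n = N(pᵏq + qᵏp) deviants. Ignoring reversals, each phase here yields about 59 under the conventional k = 5, and 112 under k = 2. Confirm these counts in the stimulus files.

The phase comparison combines four averages, each with variance σ²/n for single-trial noise σ. Variances add, so equal counts give a standard error of 2σ/√n. This is 0.26σ with five predecessors and 0.19σ with two.

The overall mismatch is larger and has half that error. Five predecessors can therefore show it clearly while missing its modulation, especially when gentle filtering leaves drift in σ.

Two is not a proven optimum. Prespecify it as primary, compare estimates and intervals with five, and match preceding run lengths across phases to check for repetition effects.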